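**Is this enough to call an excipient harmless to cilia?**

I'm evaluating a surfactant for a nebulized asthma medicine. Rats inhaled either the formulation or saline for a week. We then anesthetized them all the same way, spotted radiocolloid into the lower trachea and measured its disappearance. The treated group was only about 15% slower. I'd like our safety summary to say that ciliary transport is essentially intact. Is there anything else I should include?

You need a measurement with the airflow stopped. A breathing mouse can manage about half its normal clearance with its ciliated cells gone, and more if the cilia are merely immobile. Your rats could be hiding serious damage in the same way. Matching anesthesia won't prevent that, and no constant correction exists, because exhalation does more of the work as cilia do less.

Run additional treated and saline groups. Overdose each rat with ketamine/xylazine, verify death, and place the droplet near the bifurcation without waiting. Hold the body horizontal at 37°C and record for 15 minutes. Fit the initial rise in percent cleared, choosing the window from the saline curves, and report 100 × treated slope/saline slope. Base your safety wording on that ratio and its confidence interval, for the large airways only.

This approach rests mainly on mice, and labs disagree even there, so pilot it in rats. Healthy animals should clear nearly as fast after death as before, while a cilia-stripped control should hardly clear at all.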